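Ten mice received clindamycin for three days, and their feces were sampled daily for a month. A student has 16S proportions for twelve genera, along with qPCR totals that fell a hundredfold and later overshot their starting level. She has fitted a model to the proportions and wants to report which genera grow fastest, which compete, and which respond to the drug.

**1. What should she check before interpreting her coefficients?**

She should divide every total by the overall mean and calculate the variance of this scaled load, N. Well below 1, relative and absolute Lotka-Volterra fits should agree reasonably. A value near or above 1 is a warning.

**2. Suppose it is about 1. Which estimates are most doubtful?**

The growth rates are. For proportions p, drug exposure u and reference genus D:

d log(pᵢ/p_D)/dt = (gᵢ − g_D) + N Σⱼ(Aᵢⱼ − A_Dj)pⱼ + (Bᵢ − B_D)u

Fitting proportions sets N to 1, which seems to threaten only the interactions A. Yet growth g can lose all agreement with the absolute fit, while A holds up fairly well and drug effects B best. She should withhold her growth ranking.

**3. The evidence for this pattern is thin. How can she check it?**

She should ridge-regress log-ratio changes per day on preceding p and u, and log-abundance changes per day on preceding Np and u. After subtracting D's coefficients from the absolute fit, she should correlate the fits separately for g, A and B.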